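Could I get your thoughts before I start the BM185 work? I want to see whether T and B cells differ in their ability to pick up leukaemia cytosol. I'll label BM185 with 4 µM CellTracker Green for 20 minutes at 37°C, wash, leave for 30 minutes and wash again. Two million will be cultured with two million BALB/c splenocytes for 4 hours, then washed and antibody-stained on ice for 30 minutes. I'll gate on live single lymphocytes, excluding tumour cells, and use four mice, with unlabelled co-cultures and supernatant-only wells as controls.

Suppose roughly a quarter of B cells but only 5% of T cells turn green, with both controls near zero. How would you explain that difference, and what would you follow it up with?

Four million cells settling together for four hours will get a lot of contact, so my first thought is whether crowding could produce this. It might well raise the overall rate. But the T and B cells share the same well, density and time, so crowding alone gives no reason for a fivefold gap. If B cells make more of those encounters, that is the difference you set out to measure.

With both controls near zero, autofluorescence and free dye are poor explanations too. If the pattern holds across the four mice, I'd conclude that B cells acquire BM185 cytosolic label more readily than T cells in this assay.

As for why, B cells are antigen-presenting cells and are better equipped to bind and internalise material. They might form longer contacts with BM185 or capture more of its vesicles and fragments. A quarter of B cells is far too many for antigen-specific recognition in naive mice, so I'd favour a general adhesion or uptake route.

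I'd first compare direct co-culture with a transwell to test the need for close contact. Then I'd image sorted green B cells, since diffuse fluorescence would favour delivery into the cytosol, while puncta would suggest captured material. Purified B and T cells would show whether the difference needs other splenocytes, and a time course with LFA-1 blockade would begin to test the role of adhesion.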